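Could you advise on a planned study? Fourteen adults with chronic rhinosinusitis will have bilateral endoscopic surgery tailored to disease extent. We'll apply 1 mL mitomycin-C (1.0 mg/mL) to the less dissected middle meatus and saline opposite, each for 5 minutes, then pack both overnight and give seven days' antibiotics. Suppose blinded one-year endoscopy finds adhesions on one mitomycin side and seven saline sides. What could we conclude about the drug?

You couldn't conclude that mitomycin-C prevented the adhesions. You would have shown that sides receiving both less surgery and the drug developed fewer adhesions, and less surgery could explain that by itself.

With only fourteen patients, one might worry about a chance imbalance in disease between the sides. Here, though, the sides aren't randomised at all, and the imbalance is built in, because mitomycin always goes to the less dissected meatus. Adhesions form where raw mucosal surfaces heal against each other, typically between the middle turbinate and the lateral wall. The saline side will consistently have more injured mucosa and, since surgery follows disease extent, probably more inflammation too. Both favour adhesions on that side even if the drug does nothing. With appreciably asymmetric surgery, that could account for much or all of a difference of one versus seven.

Using each patient as their own control does balance general healing tendency, antibiotics and the packing regimen, and blinding protects the assessment. Neither removes a systematic difference between the two sides. An exact paired test would give a p value of about 0.03 or 0.07, depending on whether the patient with the mitomycin-side adhesion also had one opposite, but it cannot tell you which difference between the sides was responsible. Recruiting more patients would only estimate the biased comparison more precisely, and statistical adjustment would be unreliable when no patient receives the drug on the more dissected side.

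Since the study is still being planned, randomise the mitomycin side and reveal the allocation only after both dissections are complete. Preferably enrol patients with similar disease on both sides, record each side's CT score and procedures, and keep the blinded endoscopy. Base the sample size on a paired analysis, as fourteen patients will reliably detect only a very large effect.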